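When you enrich adult mouse brain neurons by magnetic depletion, Miltenyi's non-neuronal antibody cocktail can give at least 90% purity, but it can also leave endothelial cells or oligodendrocytes in the "neuron" flow-through. In bulk RNA sequencing, these cells dilute neuronal transcripts and can mimic differential expression. Results differ between labs for unknown reasons, so check your own fraction.

In a pilot, compare the flow-through with the unsorted suspension by RT-qPCR for neurons (Map2), endothelium (Cldn5, Pecam1), oligodendrocytes (Olig2), pericytes (Kcnj8) and other glia (Aif1, Gfap). Non-neuronal markers should fall sharply relative to Map2. This shows enrichment, not percentage purity. Run the same check for neonatal tissue, single regions or other cocktails.

If endothelium persists, try CD31 MicroBeads, though the size of their benefit isn't established. One way to add them, after removing microglia (CD11b) and astrocytes (ACSA-2), is as follows.

1. Resuspend the cells in 80 µL of ice-cold buffer (DPBS with calcium, magnesium and 0.5% BSA).
2. Add 20 µL of cocktail and incubate for 5 minutes at 2–8°C.
3. Add 20 µL of anti-biotin MicroBeads with 10 µL of CD31 MicroBeads and incubate for 12 minutes at 2–8°C.
4. Bring to 500 µL, load a rinsed LS column in the magnet, and collect the flow-through and two 1 mL buffer washes.

Process a split suspension with and without CD31 beads, comparing cell recovery and Ct(Cldn5) − Ct(Map2). Each one-cycle rise means relative endothelial signal has roughly halved.

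If oligodendrocytes persist, deplete them with anti-O4 MicroBeads before adding the cocktail. In heavily contaminated brain plus spinal cord preparations, this raises neuronal purity by roughly 15 percentage points, though some contamination remains.

A 10-month-old brain can yield only about 24,000 cells after sequential isolation, giving too little RNA for standard libraries. Other protocols in younger adults can yield about 450,000 (brain plus spinal cord, after O4 depletion) or over two million (no prior depletion, with neuronal identity less certain). Below about 100 ng of RNA, use one low-input method, such as MACE-seq, for every fraction you compare.

The cocktail alone is right when your pilot is clean, and standard libraries are right when every fraction gives enough good RNA. Single-cell sequencing that captures enough neurons also needs no extra depletion, because you can exclude contaminants afterwards.

Before committing your samples, count the cells, measure the RNA and check the markers in one pilot fraction, then choose your depletion and library method to match.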